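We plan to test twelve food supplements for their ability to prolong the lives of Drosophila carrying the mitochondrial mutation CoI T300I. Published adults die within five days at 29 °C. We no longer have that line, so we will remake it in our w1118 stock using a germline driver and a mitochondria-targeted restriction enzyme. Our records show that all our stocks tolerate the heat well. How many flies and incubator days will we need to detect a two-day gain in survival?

Choose a mother whose mitochondrial DNA (mtDNA) matches the original mutant's, and verify that match before basing any calculation on five-day survival. The reason follows from how a survival curve arises.

Selection recovers a changed site within an existing mtDNA molecule, so the new genome is the maternal genome plus T300I. Survival reflects that entire combination. With leucine at residue 109 of another oxidase subunit, CoIII, T300I is lethal at 29 °C. With proline there, lifespan is essentially normal.

Either variant is harmless alone, so your heat records cannot distinguish them. Proline is found in most surveyed stocks, including the w1118 tested. Your plan will therefore probably produce healthy mutants with no early death for a supplement to prevent. Neither larger samples nor backcrossing to males would correct this.

These facts set the order of work.

1. Sequence the whole mtDNA coding region of your own candidate cultures and compare it with the original mutant or its parent, where available. Include your drivers, since the original donor was a driver stock.
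2. Take the original maternal lineage or the closest match homoplasmic for leucine 109, meaning that all its copies encode leucine.
3. Use females of that lineage in every cross, and bring in the transgenes through males.
4. Confirm both sites and homoplasmy in the recovered lines. Keep the donor or a silent mutant from the same selection as a control, and backcross all lines to one nuclear background.
5. Pilot survival at 29 °C. If adults outlive five days, recheck CoIII. Keep any proline line as a suppressed comparison and rebuild from a leucine donor.
6. Calculate sample size from the pilot's variation, including differences between vials, and book the incubator for the observed lifespan plus room for improvement.

Until the donor is genotyped, five days is an unsupported input to the design.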